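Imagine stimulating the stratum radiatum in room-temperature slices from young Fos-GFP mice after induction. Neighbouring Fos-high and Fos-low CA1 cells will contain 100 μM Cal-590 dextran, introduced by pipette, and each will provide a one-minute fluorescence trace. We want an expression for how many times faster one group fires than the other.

If each spike adds area a to the ΔF/F trace, firing at rate r produces area per second A = ar. Therefore,

r(high)/r(low) = [A(high)/A(low)] ÷ [a(high)/a(low)].

Using fluorescence directly sets the last bracket to one. That is unsafe, because Fos-high cells in these slices reach smaller peaks for equal spikes.

Measure a in each group by imaging patched cells firing known trains, across several mice under identical conditions. The resulting correction is not established, and assumes approximately linear summation and stable calibration. Try it with measured values, and otherwise report A solely as fluorescence.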